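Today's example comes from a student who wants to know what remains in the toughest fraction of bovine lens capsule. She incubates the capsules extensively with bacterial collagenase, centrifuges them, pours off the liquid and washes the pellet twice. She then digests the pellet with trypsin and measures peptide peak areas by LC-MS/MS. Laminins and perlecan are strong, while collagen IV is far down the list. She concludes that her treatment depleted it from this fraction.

Is she right? Recall when it is a mistake to blame collagenase for weak collagen IV. If you dissolve a basement membrane with collagenase and trypsin and analyze the whole digest, collagen IV can remain one of the largest signals. The search misses the chopped helix, but the resistant NC1 end domains are still present and probably supply intense peptides. A weak result in that experiment should send you back to check the preparation.

Now follow the liquid in her experiment. She poured it off and washed the pellet before adding trypsin. The released NC1 domains went away together with the helical fragments, so she has no reason to expect them to hold the signal up. Her straightforward reading is sound.

She can go ahead with the ordinary calculation, dividing each protein's area by the total matrix area in the pellet and multiplying by 100. She should label the result as the signal profile of the collagenase-insoluble fraction, which is exactly the material she set out to describe.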